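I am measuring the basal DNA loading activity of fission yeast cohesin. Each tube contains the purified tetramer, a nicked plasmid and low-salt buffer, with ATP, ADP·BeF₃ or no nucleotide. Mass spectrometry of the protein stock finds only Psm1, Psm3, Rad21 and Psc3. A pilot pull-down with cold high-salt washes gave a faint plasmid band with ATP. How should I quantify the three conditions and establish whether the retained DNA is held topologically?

Your cold washes are suitable, together with a linearization control.

An analog condition can mislead when the loader is present. Nucleotide-bound cohesin and the loader then enclose DNA in a channel outside the main ring. That intermediate survives cold salt and releases cut DNA, so it passes for completed loading unless a long, warm high-salt incubation removes it. Your tubes contain only the four cohesin subunits, however. The loader forms part of that channel, and without Mis4 it cannot assemble. You can use the ordinary assay.

1. Set up the three conditions with equal protein, DNA and incubation time. Include a tube without cohesin to measure sticking to the beads, and reserve a known fraction of each input.
2. Stop the reactions in cold buffer with 750 mM NaCl, and collect cohesin on beads at 4°C.
3. Give the beads one cold wash in 750 mM NaCl and three in 500 mM, followed by a rinse in about 100 mM.
4. Reserve an equal small portion of each sample to check cohesin capture by immunoblot. Release DNA from the rest with SDS and proteinase K.
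5. Run the DNA beside an input dilution series that brackets your faint band. Divide recovered DNA by input, correcting for the fractions analyzed, and compare each result with the no-nucleotide value.
6. Divide washed beads from parallel reactions between a single-cutting restriction enzyme and a mock digest. Wash with high salt, and examine both the beads and the released material. Topologically held DNA should leave as a linear molecule after cutting, while uncut circles stay bound.

Loading without the loader is inefficient, so a weak band is unsurprising. Put your effort into independent repeats and a careful background measurement. Recovery that exceeds background and is lost on cutting can be reported as topological entrapment by cohesin.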